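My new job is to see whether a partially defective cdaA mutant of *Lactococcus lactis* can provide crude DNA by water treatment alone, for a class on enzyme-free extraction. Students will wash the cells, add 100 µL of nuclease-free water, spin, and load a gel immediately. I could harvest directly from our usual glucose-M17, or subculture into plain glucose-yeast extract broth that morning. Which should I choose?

DNA degradation is the obvious fear, but clean water and immediate loading leave little opportunity for it.

The two routes differ only before the extraction starts, which makes it tempting to choose on convenience. But living cells bring their recent past along. Retinal cells returned to darkness can respond more strongly than they originally did, probably because intervening light has loosened a brake in the circuit. The same darkness needn't give the same response, and neither need the same water.

Here the past is the broth. Cells from glucose-M17 could stay largely intact, and I'd abandon a workable demonstration for lack of bands.

I'll subculture. Low-c-di-AMP cells can resist water after glucose-M17, heart infusion or added NaCl, yet lyse much more after unsalted glucose-yeast extract, probably through a difference in turgor. I'll keep glucose-M17 for the starter, dilute 1:100, and collect 1.5 mL portions at OD600 about 0.5. The evidence is qualitative, so I'll check band brightness before class. Salt goes only into a rescue control, grown with 0.2 M NaCl, which should release less.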